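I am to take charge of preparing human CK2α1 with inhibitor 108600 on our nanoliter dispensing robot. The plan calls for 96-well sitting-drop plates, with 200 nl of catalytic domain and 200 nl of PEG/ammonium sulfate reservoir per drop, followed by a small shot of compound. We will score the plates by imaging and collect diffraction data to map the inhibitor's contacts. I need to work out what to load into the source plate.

In microliter PEG/ammonium sulfate drops, CK2α1 co-crystallizes with 108600 from a Cremophor-based stock, while a DMSO stock produces only heavy precipitate. Success at robot scale is unproven, but that formulation is my best starting point. I'll load 10 mM compound in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Scaling down from 0.2 µl per 2 µl means dispensing 40 nl per 400 nl drop. To check the transfer, I'll set a few full-size drops by hand alongside the first plate.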